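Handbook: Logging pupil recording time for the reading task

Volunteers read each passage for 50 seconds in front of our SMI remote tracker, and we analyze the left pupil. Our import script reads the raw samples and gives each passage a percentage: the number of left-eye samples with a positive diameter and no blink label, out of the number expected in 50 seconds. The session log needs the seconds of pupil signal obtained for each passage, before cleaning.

The usual approach is to multiply percentage by duration, which overstates pupil time if the percentage is BeGaze's tracking ratio. That ratio does not penalize blink labels, even those covering long dropouts. Our script counts actual left-pupil measurements, so multiplication is correct here.

1. Take the script's percentage, because it already treats blinks and dropouts as missing.
2. Divide by 100 and multiply by 50 seconds, since the percentage refers to the whole passage. Thus, 92% gives 46 seconds.
3. Log this as measured time, because later cleaning may remove more.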